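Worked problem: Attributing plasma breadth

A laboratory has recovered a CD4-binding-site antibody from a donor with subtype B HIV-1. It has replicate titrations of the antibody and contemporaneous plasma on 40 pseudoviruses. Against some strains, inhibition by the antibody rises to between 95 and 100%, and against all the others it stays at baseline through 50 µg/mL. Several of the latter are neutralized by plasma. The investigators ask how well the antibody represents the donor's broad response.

The choice of endpoint depends on curve shape. IC50 misleads when an antibody neutralizes only part of each virus population and several curves level off near or below 50%. Real activity is then recorded as resistance, and the panel should be scored at an absolute IC20 validated with control antibodies. Here, every responding curve approaches complete inhibition, and the remainder show no activity. A lower threshold has nothing to recover, so the conventional IC50 comparison is appropriate.

First, fit each responding curve to y = T/[1 + (m/c)^h], in which T is the plateau, m the midpoint, c the concentration and h the slope. Obtain IC50 = m × [50/(T − 50)]^(1/h). With T close to 100, this is nearly equal to m.

Second, classify a strain as sensitive if inhibition is dose-dependent and reproducibly reaches 50% by 50 µg/mL. Verify that an irrelevant antibody is inactive over the same range. Classify the plasma results with a criterion fixed beforehand, such as ID50 above 100.

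Third, arrange the calls in a two-by-two table, and calculate Spearman's correlation between IC50 and ID50. Retain the resistant strains, tied at the least potent rank. Extensive overlap and a strongly negative coefficient favor a common specificity.

Fourth, test that interpretation independently. Epitope mutants that resist the antibody should also show reduced sensitivity to plasma if this site dominates the response.

Finally, report maximum inhibition for each strain and breadth at IC20, IC50 and IC80, with IC50 as the primary measure. Readers can then see that the conclusion does not hinge on the cutoff.

The strains neutralized only by plasma are true gaps in this antibody's coverage over the tested range. They should count against its being a complete account of the donor's breadth. Other antibodies, whether broader relatives or antibodies to another epitope, are needed to explain them.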